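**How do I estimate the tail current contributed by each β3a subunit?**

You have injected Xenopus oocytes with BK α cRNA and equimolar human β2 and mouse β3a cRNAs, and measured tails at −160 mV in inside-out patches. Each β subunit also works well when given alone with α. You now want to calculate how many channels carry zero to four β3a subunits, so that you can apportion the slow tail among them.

Do not put 0.5 into the binomial. Although β3a inactivates faster, β2 outcompetes it roughly fourfold or more, leaving equimolar currents essentially β2-like. You would overcount β3a and underestimate each copy's contribution.

Using the same stocks and oocyte batch, inject β2:β3a at 1:4, 1:8, 1:12 and 1:24. Convert the injected amounts Q2 and Q3 into the effective β2 fraction, p = sQ2/(sQ2 + Q3). Follow removal of inactivation by trypsin, and fit mixed and segregated assembly, each with one advantage s shared across ratios. If random mixing holds, use 1 − p as your binomial probability.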